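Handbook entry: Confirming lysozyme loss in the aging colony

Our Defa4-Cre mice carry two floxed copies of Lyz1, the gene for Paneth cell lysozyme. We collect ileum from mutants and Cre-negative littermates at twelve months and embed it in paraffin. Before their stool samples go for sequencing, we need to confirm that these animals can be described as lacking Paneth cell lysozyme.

Rejecting these mice as too old would waste a suitable cohort. Age matters when Defa4-Cre deletes Atoh1, which several lineages require: older mutants lose secretory cells broadly in the small intestine, although the colon is spared. Lyz1 specifies no lineage, so proceed normally.

1. Stain mutant and control ileum together for lysozyme, so that staining failure cannot pass for deletion.
2. Stain adjacent sections for MMP7, because Paneth cells should remain.
3. Count lysozyme-positive cells per crypt to measure completeness, and release stool from confirmed knockouts.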